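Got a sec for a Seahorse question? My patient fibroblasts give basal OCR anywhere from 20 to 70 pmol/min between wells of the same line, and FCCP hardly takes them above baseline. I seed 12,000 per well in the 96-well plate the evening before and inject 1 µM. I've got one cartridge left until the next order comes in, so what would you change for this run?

My best bet is uneven seeding plus too little FCCP, so I'd use this cartridge to optimize both, with one patient line and a healthy control.

1. Fix the seeding first. Make a single-cell suspension, remix it often, seed in 80 µL and leave the plate at room temperature for an hour before incubating. Compare 12,000 and 20,000 cells per well, aiming for an even, nearly confluent monolayer. Keep the four corners cell-free for background.

2. Titrate FCCP, since fibroblasts often need more than 1 µM, although too much also suppresses respiration. Put oligomycin in port A (1.5 µM final), FCCP in B and C, and rotenone plus antimycin A in D (0.5 µM each). Give half the wells cumulative FCCP doses of 0.5 then 1 µM, and the rest 2 then 3 µM. Use a fresh aliquot and allow for the rising well volume. This layout gives you about 11 wells per condition.

3. Make sure the cells have fuel. Use XF DMEM at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Leave out serum and BSA, which bind FCCP.

4. Wash gently, leaving about 20 µL behind each time, and check for bare patches before the 45 to 60 minutes at 37 °C without CO2. Hydrate the cartridge overnight as usual.

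Afterwards, check that the ports emptied, stain with Hoechst and count nuclei. If basal OCR tracks cell number, the scatter comes from seeding or cell loss, and normalizing should help. If it doesn't, inspect the raw oxygen traces and background wells. It's also worth mapping your old data by position today, and avoiding the outer wells if the outliers cluster there.

If the control responds well but the patient line stays flat at every dose, low spare capacity may be your phenotype. If both stay flat, replace the FCCP or try BAM15 when the new cartridges arrive.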